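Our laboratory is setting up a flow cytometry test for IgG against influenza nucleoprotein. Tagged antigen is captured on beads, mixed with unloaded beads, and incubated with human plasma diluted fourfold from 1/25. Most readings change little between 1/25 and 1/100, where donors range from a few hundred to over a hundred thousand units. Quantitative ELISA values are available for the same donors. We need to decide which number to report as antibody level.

The curves are already flat at 1/100, yet donors remain hundreds of times apart, so they share no ceiling.

Start from signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope), with d the reciprocal dilution. When d is well below EC50, signal approaches that donor's Top. One concentrated reading thus preserves the differences in height, whereas EC50 marks halfway regardless of height.

Calculate log(antigen-bead signal / unloaded-bead signal) at 1/100. Why plateaus differ is unsettled, so check its Spearman correlation with your ELISA, alongside that of EC50, before reporting it as a semiquantitative score.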